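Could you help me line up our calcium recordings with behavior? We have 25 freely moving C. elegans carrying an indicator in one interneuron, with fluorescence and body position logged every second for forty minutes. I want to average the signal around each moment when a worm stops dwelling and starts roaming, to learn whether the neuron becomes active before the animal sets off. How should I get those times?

Get the onsets from a hidden Markov model with Student's t emissions (five degrees of freedom). With Gaussians, even after taking logs, single outlying frames can force switches, diluting your calcium average with false onsets. Use speed and reversal-corrected acceleration, each transformed by asinh(value/noise), and replace turning angle with a flag for negative dot products between successive velocities. Share one covariance across states and fix the switching probability at Δt/τ, starting with τ = 86,400 s. Release both constraints for one pass after convergence. Finally, check that any neural lead survives changing τ.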